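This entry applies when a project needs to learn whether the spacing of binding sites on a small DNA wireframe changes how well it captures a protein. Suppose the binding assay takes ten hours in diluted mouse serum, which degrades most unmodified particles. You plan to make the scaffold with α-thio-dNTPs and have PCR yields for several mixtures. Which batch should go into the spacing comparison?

1. Begin with 20% of each dNTP replaced. At 35% or more, folding and serum survival can worsen despite good PCR yields, and damaged particles could hide a spacing effect.
2. Compare folding at 0%, 20% and 35% by gel, since the best level may depend on design.
3. Measure intact particles after ten hours in serum and matched nuclease-free buffer. Even at 20%, nearly half may be lost in serum, which affects your binding comparison.
4. Use 20% if it protects enough, moving higher only if particles both fold well and last longer.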